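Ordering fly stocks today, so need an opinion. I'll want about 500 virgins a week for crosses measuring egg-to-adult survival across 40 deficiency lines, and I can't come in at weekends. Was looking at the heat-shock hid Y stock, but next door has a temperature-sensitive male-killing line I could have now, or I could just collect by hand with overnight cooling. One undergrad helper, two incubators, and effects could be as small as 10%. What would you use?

Order the heat-shock hid Y stock. It makes 500 virgins a week manageable without weekends and leaves both incubators free. The neighbours' line is better only if it's proven clean and you can spare an incubator, and rearing mothers warm could affect egg viability. Hand collection, within 8 hours at 25°C or 16 at 18°C, is a good stopgap for the month or so of expansion.

Set up eight to ten bottles weekly, laying from Friday to Monday. Shock them on Tuesday and Wednesday for one to two hours in a 37°C water bath, with the water above the food. Pilot the timing, and always keep an unshocked stock, since it needs its males. Check for escapers and hold females three or four days, discarding any vials with larvae.

Use identically treated mothers throughout, include the deficiencies' background control in every batch, and compare deficiency offspring with their balancer siblings. Count eggs too, about 50 per vial, if you need absolute survival.

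Scoring will be your real limit. Detecting a 10% drop in that ratio takes roughly 3,000 adults per line, and more with control error and multiple testing. I'd screen all 40 at about 1,000 each, then retest the promising ones in depth.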